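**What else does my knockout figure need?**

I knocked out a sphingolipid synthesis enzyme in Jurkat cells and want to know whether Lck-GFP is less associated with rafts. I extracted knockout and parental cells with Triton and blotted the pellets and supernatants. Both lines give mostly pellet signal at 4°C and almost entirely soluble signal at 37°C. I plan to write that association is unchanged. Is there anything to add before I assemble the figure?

**Best answer**

Those bands arise from a contest between the detergent and the membrane around Lck, and temperature shifts the odds. At 4°C, even a feeble association can survive. At 37°C, even a strong one fails. Your lines could match at both while differing considerably, so you need a condition between them before writing "unchanged."

First, extract parental cells at, say, 12, 16, 20 and 24°C, and find where Lck-GFP starts moving into the supernatant. The suggested starting value of 20°C has little evidence behind it, so trust your pilot. Lock in that temperature and the timing before running the knockout.

Then run both lines there, keeping 4°C and 37°C as checks and including cells expressing cytosolic GFP. Wash log-phase cells and suspend them at 10⁷/mL in 150 µL of pre-equilibrated PBS with 1% Triton X-100. Give them 10 minutes in a regulated block, as the bench varies too much.

Centrifuge for 5 minutes at 1,000 × g, collect the liquid, and take up the pellet in 150 µL of the same buffer. Spin the liquid again for 10 minutes at 17,000 × g, at its extraction temperature, and keep that supernatant. Each fraction gets 50 µL of 4× sample buffer and 5 minutes at 95°C. Blot 35 µL per lane.

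Subtract background, divide pellet by soluble signal, and apply Welch's t-test to the middle-temperature values from three or more independent cultures per line.

Free GFP should always be soluble, or you may have poor lysis or carryover. Parental Lck-GFP should still pellet cold and dissolve warm, since aggregated or cytoskeleton-bound protein cannot be assessed this way.

If the knockout's ratio drops only in the middle, report weakened detergent resistance, which is indirect evidence about rafts. Lipids, anchoring partners or acylation could each be responsible. Also image the cells to verify that Lck-GFP reaches the membrane.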